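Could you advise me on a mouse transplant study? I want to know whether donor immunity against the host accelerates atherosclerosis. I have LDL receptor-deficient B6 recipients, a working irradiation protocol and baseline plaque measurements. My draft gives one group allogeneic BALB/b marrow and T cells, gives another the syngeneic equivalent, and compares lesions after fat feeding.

Build the study around BALB/b marrow given with or without its T cells. Your draft also changes the inherited susceptibility of plaque macrophages, which can apparently outweigh alloreactivity. BALB/b recipients could therefore have smaller lesions than B6 controls despite being harmed by donor T cells.

Subtract the marrow-only mean from the mean with T cells. Repeat this with B6 donors only to verify that the increase needs a mismatch, and test whether the two differences differ. Findings vary between laboratories, so check the pattern in a pilot.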